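To rank the sites where DNA replication starts, people measure newly made strands by PCR at one nearby spot. That spot sits on the slope of a peak. A deletion that brings it nearer the site's key motifs raises the signal, so a shortened version can look stronger merely because it was measured closer in.

Plankton records from commercial ships have a similar weakness. Water at the sampled positions may show no warming although the region warms, possibly because the routes drift toward colder seas. Both comparisons depend on a reading taken somewhere on a slope, with that somewhere free to move.

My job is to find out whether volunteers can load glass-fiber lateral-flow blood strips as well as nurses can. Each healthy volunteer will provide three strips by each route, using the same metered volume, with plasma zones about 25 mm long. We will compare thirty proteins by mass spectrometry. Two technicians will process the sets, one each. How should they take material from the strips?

Each set has its own handler and no agreed sampling position. If yield varies with position, a difference in habit becomes a difference between groups. The red-cell edge corresponds to the replication motifs, and each technician's preferred cut to a shipping route.

Here the slope is known, though its cause isn't. The first 5 mm of clean-looking plasma can yield nearly twice the protein per area of the remainder. Whichever set is cut closer will read higher, and I might fault home collection for it.

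Matching one small spot would copy the PCR remedy, but I can do better by averaging along the strip. After confirming our device's profile, the technicians will each take half of both sets, discard the first 5 mm and extract everything from 5 to 20 mm beyond the red edge. For remaining shared offsets, I'll multiply each response by the donor's mean total protein divided by that strip's total. I'll compare raw values too, since poor loading could lower everything at once.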